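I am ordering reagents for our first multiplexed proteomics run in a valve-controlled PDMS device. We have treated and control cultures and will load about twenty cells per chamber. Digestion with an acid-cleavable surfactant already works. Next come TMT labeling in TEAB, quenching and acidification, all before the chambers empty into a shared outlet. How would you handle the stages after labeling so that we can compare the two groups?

Quench with Tris for a full hour in place of the usual hydroxylamine. Within PDMS, hydroxylamine and the formic acid that follows can turn channels dark and form bubbles, which may push sample out of place or block the route to your outlet.

Prepare 200 mM Tris at pH 8 and add a third of the labeling volume, for 50 mM final. Shake throughout the hour, as mixing can itself take around 20 minutes. Next, match the new volume with 10% formic acid and warm to 40 °C for 55 minutes to break down your surfactant. Then pool and clean up on C18. Your chambers must accommodate about 2.7 times the labeling volume.

Keep TEAB on your order. Bicarbonate looks like the obvious source of gas, but changing the quencher avoids the trouble with that buffer still present.

Experience here is limited to one platform, so rehearse without cells and compare photographs before and after acid. Also introduce an unlabeled peptide after quenching. If it picks up TMT, use more Tris or wait longer.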